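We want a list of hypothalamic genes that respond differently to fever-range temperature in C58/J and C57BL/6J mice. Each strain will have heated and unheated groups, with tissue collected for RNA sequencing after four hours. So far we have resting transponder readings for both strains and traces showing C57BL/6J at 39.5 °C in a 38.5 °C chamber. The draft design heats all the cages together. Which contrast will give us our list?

The contrast is (heated − control in C58/J) − (heated − control in C57BL/6J), but its meaning depends on the temperatures reached.

A gene responds to the temperature of the animal. That temperature stops rising when heat loss balances heat production, which gives:

body temperature = chamber temperature + gap.

Sharing a chamber thus gives equal exposure only if the gaps match. At a body temperature of 39.5 °C, the gap is roughly 1 °C for C57BL/6J and 6 °C for C58/J, despite the latter's lower resting temperature. Subtraction gives settings of 38.5 °C and 33.5 °C. Under the draft design, C58/J would exceed 40 °C, and genes induced by that extra heat would appear strain-specific.

Heat the strains separately. Since these values rest on limited evidence and gaps can vary with the setting, first try two or three C58/J mice at 33.5 °C. Read every five minutes until steady, raising by 0.5–1 °C only after a low plateau. Reduce heat near 40 °C, and remove and cool animals at 40.5 °C or in distress. Collect tissue once both strains reliably hold 39.5 ± 0.5 °C, then fit the contrast and report both settings.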